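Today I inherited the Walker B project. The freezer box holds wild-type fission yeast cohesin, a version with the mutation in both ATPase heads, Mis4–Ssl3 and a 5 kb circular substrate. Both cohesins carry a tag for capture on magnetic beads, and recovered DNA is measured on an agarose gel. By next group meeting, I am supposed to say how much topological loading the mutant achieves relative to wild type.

The mutant binds ATP but barely hydrolyzes it, so I expect it to accumulate in the gripping intermediate. There, DNA lies in a channel between the loader and Smc3 and has yet to enter the main ring. Cold salt breaks the electrostatic grip but leaves the channel shut. Circles stay and linear DNA escapes, so even with a linearization control I could mistake the mutant's entire signal for loading. What I need most is a long, warm salt incubation, which removes the intermediate and largely spares loaded rings.

1. I will run both proteins with ATP and without nucleotide, add a wild-type ADP·BeF₃ control, and save input samples.
2. I will stop the reactions in cold buffer with 750 mM NaCl and capture cohesin at 4°C, omitting nucleotide and analog from then on.
3. I will wash cold, once at 750 mM NaCl and three times at 500 mM, for a few minutes each.
4. I will divide every sample equally in 500 mM NaCl buffer. One half gets 60 minutes at 32°C while the other stays on ice.
5. I will save the supernatants, wash again in cold high salt, rinse in about 100 mM NaCl and elute.

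Completed loading is twice the DNA in the warmed half divided by total input, which I will compare with the no-nucleotide background. The iced half gives total salt-resistant entrapment, reported separately. Their difference estimates the intermediate, though it includes any loaded complexes lost on warming.

Wild-type ATP signal should mostly persist while the analog signal approaches background. I will confirm that cohesin stays on the beads, that released DNA is intact in the supernatant, and that linearization frees the surviving DNA.

The hour at 32°C is known to work but has not been optimized. With these unfamiliar preparations, especially the mutant, I will first run a time course to find where the hydrolysis-blocked signals level off while the wild-type ATP signal remains.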